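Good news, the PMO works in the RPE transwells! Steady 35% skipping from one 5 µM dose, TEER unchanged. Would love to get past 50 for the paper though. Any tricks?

Getting past 50% looks realistic. I'd first try 10 µM with a second dose three or four days later, harvesting a week after that. PMOs are very stable and mature RPE barely divides, so the effect should accumulate. Run it beside your current condition and a single 10 µM dose, adding 20 µM if stock allows.

If you're dosing only one chamber, put the same concentration in both, since tight junctions restrict the PMO to one face of the cells. If it's going in unaided, the next thing to try is Endo-Porter at about 2 to 6 µM to help it escape endosomes. Keep following TEER, with reagent-only and control PMO wells. Before raising the dose, warm the stock to 65 °C for five to ten minutes and vortex, as PMOs can come out of solution in storage.

You may also be underestimating what you have. If skipping shifts the reading frame, nonsense-mediated decay will remove the product, and four to six hours of cycloheximide in a spare well will reveal that. Report it separately from your main figure.

If skipping still plateaus, add a second, non-overlapping PMO against the same exon or move to a peptide conjugate. Do check protein or function at 35% too, because a rescue there would be more persuasive than passing 50.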